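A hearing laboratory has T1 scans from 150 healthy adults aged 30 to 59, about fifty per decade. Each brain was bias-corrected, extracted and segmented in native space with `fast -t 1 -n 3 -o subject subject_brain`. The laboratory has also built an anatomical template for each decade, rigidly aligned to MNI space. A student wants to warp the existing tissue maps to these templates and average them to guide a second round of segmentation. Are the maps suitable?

Write each warped tissue map as M = T + B + E, where T is the true anatomy, B is the error contributed by a shared prior, and E is the remaining error. Averaging gives mean(M) = mean(T) + mean(B) + mean(E). Independent errors shrink, but errors pointing the same way in everyone survive.

That matters when FAST receives standard MNI priors, even just for initialization, because their bias then passes into the averages. This command, however, has no `-a`, `-A` or `-P`. FAST started from each scan's intensities, so B is zero. Aligning the templates rigidly to MNI sets their position without supplying any tissue probabilities.

The student can therefore proceed with the existing maps. After the usual inspection for shared labeling errors, apply each person's final template transform to their partial volume maps and average each tissue separately within each decade. Register the averages back to each participant and run the second round, supplying them with `-A`, giving the transform with `-a`, and adding `-P` so that they also inform the final classification.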